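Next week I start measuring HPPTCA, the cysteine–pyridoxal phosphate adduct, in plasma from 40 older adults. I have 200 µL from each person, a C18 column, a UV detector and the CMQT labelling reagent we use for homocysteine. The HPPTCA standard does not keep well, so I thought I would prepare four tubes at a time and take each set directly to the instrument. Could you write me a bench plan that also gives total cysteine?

Prepare them together in the morning and run them overnight, **starting no sooner than five hours after the acid goes in**. Rushing small sets through would give you good cysteine results and very little HPPTCA. Cysteine takes up CMQT within minutes, whereas HPPTCA reacts with what is left over during the hours after acidification. The likely reason is that acid must first free its sulfur from a ring. Once formed, the derivative keeps for at least two days, so the long queue is safe.

1. Start by spiking a plasma pool to give 1–100 µM added HPPTCA, saving some unspiked. Speed does matter here, as unlabelled stock is usable for only four hours in the dark at 4 °C.
2. Pipette 50 µL of each plasma or calibrator into 50 µL of 0.2 M phosphate, pH 7.4. Reduce for 15 minutes with 5 µL of 0.25 M tris(2-carboxyethyl)phosphine.
3. Mix in 10 µL of 0.1 M CMQT.
4. Five minutes later, mix in 10 µL of 3 M perchloric acid. If that is at ten, leave the rack at room temperature until three. Do not refrigerate it, adjust the pH or extract the spare reagent.
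5. Clear the tubes at 12,000 × g and 4 °C for ten minutes, then load the supernatants into a room-temperature tray.
6. Use 0.1 M trichloroacetic acid, pH 1.7, on your column, with acetonitrile going from 11% to 40% across eight minutes. Set the detector to 355 nm. HPPTCA comes off before the aminothiols.
7. Plot calibrator peak height, minus that of the unspiked pool, against added concentration. Read cysteine from the same runs against its own calibrators.

Rehearse this week, because the schedule rests on work from just one laboratory. Reinject a single preparation each hour and the following morning, and move your start time later if HPPTCA is still rising at five hours.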